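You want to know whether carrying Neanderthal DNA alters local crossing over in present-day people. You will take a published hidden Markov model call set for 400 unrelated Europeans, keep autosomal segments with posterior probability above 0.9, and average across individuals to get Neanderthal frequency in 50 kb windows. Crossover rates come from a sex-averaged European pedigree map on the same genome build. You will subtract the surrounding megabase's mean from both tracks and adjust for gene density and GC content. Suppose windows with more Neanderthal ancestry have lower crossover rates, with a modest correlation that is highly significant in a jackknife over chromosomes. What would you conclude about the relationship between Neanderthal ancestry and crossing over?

Let's begin with what the two tracks measure. The pedigree map counts crossovers in recent meioses. The ancestry track counts Neanderthal segments that survived roughly two thousand generations and were then recognised with high confidence. Crossing over could influence both survival and recognition.

Some worries can be set aside. The genome builds match, and a pedigree map does not infer rates from linkage disequilibrium, so introgressed haplotypes should not distort it that way. Neighbouring windows are correlated, but the chromosome jackknife accommodates that. Gene density and GC content have been reasonably addressed.

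Could selection explain the result? Removing harmful Neanderthal alleles also removes linked ancestry, especially where crossovers are rare. That predicts more surviving ancestry where rates are high, which is the opposite of your pattern.

Now consider recognition. The model gains confidence by accumulating informative variants along a segment. Where crossovers are rare, segments remain physically long and readily pass 0.9. Near hotspots, they are broken into short pieces with little evidence, and their uncertain ends get trimmed. Even if true ancestry were identical everywhere, you would expect more called ancestry in colder windows.

Does subtracting the megabase mean protect you? It removes broad trends, including much of the opposing effect of selection, but keeps variation on the scale of individual segments, where this bias operates. The jackknife cannot help either, because every chromosome shares the bias. Notice also that Neanderthal frequency in most windows is only a few percent, so the map mostly reflects noncarriers. An effect in carriers would have to be large to show through.

I would conclude that confidently called Neanderthal ancestry is associated with lower crossover rates, most likely because it is easier to detect there. I am very sure that this analysis cannot establish an effect on crossing over, and fairly confident about the detection explanation. My one check would be to simulate neutral introgression on your map, with no effect of ancestry on crossovers, and apply the same caller, threshold and adjustments. A similar negative correlation would show that the method alone can produce your result.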